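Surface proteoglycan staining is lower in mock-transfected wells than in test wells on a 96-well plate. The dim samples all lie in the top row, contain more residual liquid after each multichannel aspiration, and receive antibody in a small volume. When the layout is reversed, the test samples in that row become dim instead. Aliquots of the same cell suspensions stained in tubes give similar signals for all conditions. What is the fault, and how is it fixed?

The fault is uneven aspiration. Wash buffer left in the top row dilutes the antibody, so whichever samples sit there stain weakly. For example, 20 µL of antibody added to 20 µL of leftover buffer is at half strength. The reversed layout shows that the dimness follows position, and the tubes give no sign of a transfection effect.

Find out why that row retains liquid by filling a spare plate with dyed buffer and aspirating as usual. If the same channel always serves the top row, turn the pipette around. If the leftover liquid moves to the bottom row, check that channel for a loose tip, worn seal or blockage. If it stays at the top, you are probably holding the head or plate at an angle, leaving that tip too high.

For cells in suspension, the easiest fix is to use a V-bottom or round-bottom plate, spin at 300 to 400 g for three to five minutes, then empty it with one firm flick and blot it while still inverted. Avoid a second flick, which loses pellets. If your samples must be aspirated for containment, keep the tips level at a fixed depth and inspect the wells before adding antibody.

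Also raise the staining volume to 50 to 100 µL from one master mix, at a concentration titrated to near saturation, and resuspend each pellet fully. A stray 5 µL then dilutes the antibody by less than 10%. Do the same for any secondary antibody, and spread each condition across rows so that position can't mimic biology again.

Before the next experiment, stain one cell suspension in all eight rows alongside a tube. The top row medians should fall within the scatter of the others. If they don't, use tubes until the handling is sorted out. Repeat the affected plate comparisons instead of applying a correction factor, because the dilution in each well is unknown. Your tube results can stand.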